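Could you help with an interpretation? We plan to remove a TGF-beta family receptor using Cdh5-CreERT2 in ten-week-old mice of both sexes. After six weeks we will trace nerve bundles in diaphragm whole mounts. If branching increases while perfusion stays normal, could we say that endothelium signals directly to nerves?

The word "endothelium" would rest on a single identifier, and in new surroundings an identifier may have other bearers. Ancient faeces with human-looking lipids can be full of dog DNA, possibly through shared food, so a dog's diet may be recorded as ours.

Your second candidate is perineurium, the casing of nerve bundles. A defect there could leave perfusion normal and pass for a vascular signal.

In juvenile back skin, these cells express Cdh5 and are recombined by your driver, and deleting a receptor in them can change branching. In adult diaphragm I can only suspect it. Run a reporter under your regimen, look for marked CD31-negative casings around axons, and check them for receptor loss. If you find it, write "required in Cdh5-expressing cells", and favor neither population until you have a driver that distinguishes them in diaphragm.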